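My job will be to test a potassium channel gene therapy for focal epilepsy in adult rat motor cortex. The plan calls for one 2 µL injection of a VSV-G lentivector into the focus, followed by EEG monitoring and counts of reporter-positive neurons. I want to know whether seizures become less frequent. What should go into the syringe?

Any seizure reduction comes from transduced neurons, and vector alone reaches only about a third locally. Co-injecting hyaluronidase makes that about half, within the same tissue volume. I need 4 U of fresh bovine testicular Type I-S in 2 µL total, since 20 U adds little and 40 U visibly damages neurons. Evidence of safety amounts to unquantified images after one day, so I'll include control vector with and without enzyme. I'll pilot 4 U and keep it only if coverage improves usefully without neuron loss or altered control EEG.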